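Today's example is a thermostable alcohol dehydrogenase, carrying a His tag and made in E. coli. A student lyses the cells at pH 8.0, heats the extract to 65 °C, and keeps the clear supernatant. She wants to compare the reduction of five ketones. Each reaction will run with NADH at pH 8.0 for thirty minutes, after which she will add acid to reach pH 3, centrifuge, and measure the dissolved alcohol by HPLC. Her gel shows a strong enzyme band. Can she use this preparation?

Notice that the acid goes in after the reaction is over. For the whole thirty minutes in which this enzyme has work to do, it sits at pH 8.0, where it was prepared.

Why do I look at that? An enzyme enriched by heating near neutral pH can largely precipitate when you ask it to work in acid, and then good substrates look inactive. We have only slim evidence for this, from one reductase, but in that situation you would consider unheated metal-affinity purification, with neutral elution and acidification at reaction assembly. Here, any protein that the acid brings down has already done its job. Stopping it is the purpose of the quench.

So she should go ahead with her heated extract. As with any new batch, she holds a little under reaction conditions for thirty minutes, spins it without adding acid, and compares supernatant and pellet on a gel. She also confirms conversion of a known ketone. Then she runs all five, with a heated empty-vector extract for background, and compares the products as usual.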